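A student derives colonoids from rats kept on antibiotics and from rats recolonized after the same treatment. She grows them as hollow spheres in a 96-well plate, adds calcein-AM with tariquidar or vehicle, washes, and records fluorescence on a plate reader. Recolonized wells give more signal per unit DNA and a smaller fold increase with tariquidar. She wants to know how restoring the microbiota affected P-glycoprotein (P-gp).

**Question 1. Does the higher signal reveal which group pumps more?**

It does not. Calcein-AM becomes fluorescent only after esterases cleave it, and colonization can induce intestinal carboxylesterases much more strongly than it induces P-gp. Cells with extra pumps may therefore be brighter. In addition, these spheres normally have their apical surface inside, so exported substrate stays where the reader can detect it. Esterase induction is an unproven explanation here. She can report only a fluorescence difference that does not distinguish cleavage from efflux.

**Question 2. Does the tariquidar comparison settle the matter?**

It can mislead in the same way. Let h, p and d be the rate constants for hydrolysis, pumping and passive escape. In a simple model, signal follows h/(h + p + d), and the inhibited-to-vehicle ratio is 1 + p/(h + d). Raising h alone increases the signal and shrinks the ratio, reproducing both of her observations. Hydrolysis drops out of the ratio only if it is far slower than passive escape.

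**Question 3. What should she do next?**

The essential change is to measure transport of a substrate that needs no cleavage, with both cell surfaces accessible.

1. Assess esterase and P-gp expression in the cultures, since passaging may erase differences present in the rats. Compare initial lysate hydrolysis rates per unit protein, but do not divide the plate readings by them.
2. Locate the pump by co-staining with an apical marker. Grow monolayers on permeable inserts and confirm a sound barrier in both groups.
3. Measure digoxin passage in each direction, with and without tariquidar.
4. Calculate permeability as linear transport rate/(membrane area × initial donor concentration). The efflux ratio is basolateral-to-apical permeability over apical-to-basolateral permeability, and it should approach one under inhibition.
5. Compare inhibitor-sensitive efflux with each rat as a replicate, and investigate any conflict with apical P-gp abundance.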